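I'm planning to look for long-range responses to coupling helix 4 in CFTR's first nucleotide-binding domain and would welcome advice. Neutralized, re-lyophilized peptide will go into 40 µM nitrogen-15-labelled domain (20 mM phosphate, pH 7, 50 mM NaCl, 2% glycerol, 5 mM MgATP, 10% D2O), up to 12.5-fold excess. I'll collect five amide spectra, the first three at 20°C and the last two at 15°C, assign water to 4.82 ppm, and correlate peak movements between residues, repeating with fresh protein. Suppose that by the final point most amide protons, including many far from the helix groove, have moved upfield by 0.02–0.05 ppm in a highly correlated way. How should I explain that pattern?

Consider what the domain experiences between your third and fourth spectra: it receives more peptide, but it also cools by five degrees. Its amide hydrogen bonds tighten slightly, moving most amide protons downfield. Typical coefficients are roughly 2–8 ppb per degree, giving 0.01–0.04 ppm, which is opposite to the direction you describe.

The water around it responds more strongly, however, moving downfield by about 0.011 ppm per degree, or roughly 0.055 ppm in total. Assigning it to 4.82 ppm at both temperatures subtracts that amount from every proton shift. The net apparent amide movement is therefore about 0.015–0.045 ppm upfield, almost exactly your pattern. Strongly hydrogen-bonded amides, which respond least to temperature, will appear to move furthest, so the buried core can look especially responsive. Because every residue takes this step at the same titration point, their movements will correlate strongly, and fresh protein will reproduce the result.

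The domain could also experience a pH change as peptide arrives. With neutralized peptide at 0.5 mM in 20 mM phosphate, that should be small, and it would mainly affect residues near titratable groups, in both directions.

I would attribute the widespread upfield movement to cooling combined with the fixed water reference, and would not take it as evidence of allostery. Plotted against peptide concentration, the distant peaks should show a jump between points three and four instead of a smooth binding curve. Run the whole titration at one temperature, using 15°C if stability requires it, and reference to DSS, with nitrogen referenced indirectly. Re-referencing alone will leave the real, residue-specific temperature shifts, so rescuing a mixed series also needs peptide-free spectra at both temperatures. Distant shifts that survive those corrections and track the groove's binding curve would be your candidates for long-range coupling.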